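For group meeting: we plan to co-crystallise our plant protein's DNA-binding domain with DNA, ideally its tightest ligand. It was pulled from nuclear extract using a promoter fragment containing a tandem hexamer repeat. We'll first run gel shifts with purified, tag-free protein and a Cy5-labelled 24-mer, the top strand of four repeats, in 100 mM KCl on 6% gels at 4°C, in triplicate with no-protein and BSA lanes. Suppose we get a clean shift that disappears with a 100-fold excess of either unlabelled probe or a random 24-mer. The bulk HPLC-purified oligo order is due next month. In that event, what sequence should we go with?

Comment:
A clean shift would make it tempting to order the four-repeat 24-mer, so we should work out what that band would contain. With purified, tag-free protein and quiet control lanes, we have little reason to blame a tag or general protein stickiness. Binding to Cy5 alone is also unlikely, because unlabelled DNA removes the shift.

The random competitor is more troubling. If it works as well as the probe, we have no evidence of sequence preference. Still, a 100-fold excess can swamp a real tenfold preference, so we couldn't conclude that any sequence will do. That single concentration cannot rank ligands.

Then there is the form of the DNA. We caught the protein on a promoter fragment, presumably double-stranded, but our probe is only the top strand, and nothing in the protocol supplies its partner. A domain that reads bases in a duplex groove could cling to any flexible single strand through its positive surface, giving exactly this result. We would never have offered it its real site. Might the strand fold into something useful on its own? A self-complementary repeat could pair, and a G-rich one could form a quadruplex in cold potassium, but that depends on the hexamer, and competition by random DNA gives no positive support for either. A true single-strand binder remains possible, though we would have no grounds yet to prefer this strand over its complement.

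So we shouldn't commit the bulk order on that gel. Our working choice is the native repeat as an annealed duplex, and we have a month to test it with cheap, small-scale oligos. We'll anneal the labelled strand to its complement, with short unique flanks added to both so the repeats stay in register, and titrate repeat duplex, scrambled duplex and each single strand as competitors. We'll buy whichever competes at the lowest concentration. We think the repeat duplex is the likeliest winner, but only moderately so.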